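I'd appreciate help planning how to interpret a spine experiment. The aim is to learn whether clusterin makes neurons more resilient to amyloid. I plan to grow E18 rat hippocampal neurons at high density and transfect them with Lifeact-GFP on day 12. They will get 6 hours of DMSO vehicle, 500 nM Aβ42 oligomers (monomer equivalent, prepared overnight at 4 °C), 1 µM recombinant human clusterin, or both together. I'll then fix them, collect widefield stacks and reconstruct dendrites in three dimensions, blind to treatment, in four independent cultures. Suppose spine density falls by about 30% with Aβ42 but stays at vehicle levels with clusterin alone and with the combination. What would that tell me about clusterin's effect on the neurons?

The loss of spines with Aβ42 and their preservation in the combination would be a credible result, given blinded counts and four independent cultures. The difficulty is where clusterin acts. It is an extracellular chaperone that binds Aβ oligomers, so could it simply be capturing them before they reach the dendrites?

The amounts make that quite likely. You would have two clusterin molecules for every Aβ monomer, and because each oligomer contains many monomers, the excess over actual particles would be roughly tenfold or more. They would share the medium for all six hours. Sequestration could therefore give complete protection with no change in the neurons. Normal density with clusterin alone doesn't separate the explanations, since both predict it.

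To test resilience, pretreat with clusterin, wash thoroughly, and then add Aβ42 in clusterin-free medium, with matched washes in the controls. Check for residual clusterin and measure oligomer binding to dendrites. Spines that survive despite an equal load of bound Aβ would support a change in the neurons, although losing protection after washout would not exclude a short-lived effect.

As planned, the experiment would show that clusterin prevents Aβ42-induced spine loss when the two are applied together. It would not tell you that the neurons have become more resilient, because neutralisation in the medium could explain the whole result.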